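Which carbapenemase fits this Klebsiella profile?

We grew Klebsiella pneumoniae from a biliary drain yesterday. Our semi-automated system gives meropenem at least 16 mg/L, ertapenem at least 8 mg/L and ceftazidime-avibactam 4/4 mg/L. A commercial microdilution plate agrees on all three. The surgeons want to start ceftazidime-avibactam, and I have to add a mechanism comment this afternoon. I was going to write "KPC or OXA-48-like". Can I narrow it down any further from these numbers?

Best answer: You actually need to widen it. Those two are likely, as is ESBL or AmpC with porin loss, but add "metallo-β-lactamase less likely, not excluded". NDM and VIM depend on zinc, and some working producers test susceptible in standard media. Both your methods can be low in zinc, so their agreement does not settle this.

Get a lateral flow test or PCR for NDM, VIM and IMP today, ideally before the first dose. If it is positive, tell the surgeons that the susceptible MIC is unreliable and that response to treatment is uncertain.

After a positive result, or if you have neither assay, check for a functioning enzyme. Give 10 µg meropenem disks four hours in broth suspensions of your isolate with and without 5 mM EDTA, then incubate them overnight on susceptible E. coli. Inactivation without EDTA, plus a zone at least 5 mm bigger with it, indicates a metalloenzyme, although coexisting KPC or OXA-48 can mask this. If a carrier shows no activity, sequence it before blaming zinc, because NDM genes are sometimes truncated.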